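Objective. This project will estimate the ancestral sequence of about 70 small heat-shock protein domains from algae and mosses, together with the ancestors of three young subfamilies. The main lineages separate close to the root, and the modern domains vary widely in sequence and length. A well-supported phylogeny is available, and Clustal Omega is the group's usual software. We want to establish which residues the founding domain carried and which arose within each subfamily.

Primary analysis. The founder will be inferred from an unedited MAFFT L-INS-i alignment, using FastML marginal reconstruction on our phylogeny, maximum-likelihood indels and a 0.50 nongap probability cut-off.

Rationale. One Clustal Omega run guided by our phylogeny would be the convenient choice for all four targets. However, in simulated star-like families with high divergence and many indels, the true guide tree lowers near-root accuracy for Clustal Omega and PAGAN while raising it almost everywhere else. PRANK benefits throughout, yet still trails MAFFT L-INS-i and E-INS-i at the deepest nodes. That ranking comes from simulations with correct trees, and we adopt it as the starting assumption for these natural proteins.

Secondary analyses. Clustal Omega will receive the guide tree for the three young ancestors. Any Clustal Omega estimate of the founder will come from a separate alignment made without it, and any PRANK run will include it. Every reconstruction will use the same phylogeny.

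Reporting. We will allow for errors at around one founder position in five, and deposit the L-INS-i reconstruction as the founding sequence.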